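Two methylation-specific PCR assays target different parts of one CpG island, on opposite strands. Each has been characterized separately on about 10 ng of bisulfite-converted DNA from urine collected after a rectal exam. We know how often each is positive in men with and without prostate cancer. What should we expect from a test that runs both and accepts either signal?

Tumor templates are few. Fragmentation separates the regions and conversion separates the strands, so each assay samples its own molecules and often detects different patients, even after the exam.

Independent assays detecting a and b of N cases share ab/N, so together they detect U = a + b − ab/N. Complete redundancy would give only M, the larger count. Shared tumor shedding pulls the total modestly below independence, giving M + 0.7(U − M). Apply this to controls too, since false positives accumulate. The factor 0.7 is empirical and thinly supported, so check it by running both assays on real urines.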